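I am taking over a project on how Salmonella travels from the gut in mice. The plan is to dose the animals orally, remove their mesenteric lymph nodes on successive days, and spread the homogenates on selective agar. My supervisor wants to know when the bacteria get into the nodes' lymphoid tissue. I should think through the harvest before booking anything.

My plates won't distinguish node interior from capsule or clinging mesentery. Some pertussis strains grow from young mice's lung-draining nodes on day 5 while showing up only around the outside in sections. Salmonella may differ, but I should look.

I'll section matched nodes from every harvest, stain Salmonella and both lymphocyte zones, and tally bacteria by compartment over whole sections at several depths. If colonies per node times the fraction imaged promises only a sighting or two, I'll cut more. I'll date entry from intact bacteria within those zones, so I'm booking the cryostat too.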